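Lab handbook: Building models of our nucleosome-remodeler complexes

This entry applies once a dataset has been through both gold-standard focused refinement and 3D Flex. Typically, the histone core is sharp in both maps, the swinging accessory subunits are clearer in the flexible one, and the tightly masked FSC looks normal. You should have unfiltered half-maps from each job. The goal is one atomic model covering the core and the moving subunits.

1. Plot both unmasked FSCs to Nyquist, because tight masks can hide overfitted solvent noise.
2. Record where any high-frequency plateau, bump or rise unique to 3D Flex begins, because detail from there onward is suspect. Steps 3 and 4 apply if you find one.
3. Fit only mobile subunits into the flexible map, using distance restraints. Filter it to their local resolution, staying clearly coarser than the onset to exclude suspect detail.
4. Refine the full model against the focused map, because its halves were refined independently. Keep reference restraints to support weak regions.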